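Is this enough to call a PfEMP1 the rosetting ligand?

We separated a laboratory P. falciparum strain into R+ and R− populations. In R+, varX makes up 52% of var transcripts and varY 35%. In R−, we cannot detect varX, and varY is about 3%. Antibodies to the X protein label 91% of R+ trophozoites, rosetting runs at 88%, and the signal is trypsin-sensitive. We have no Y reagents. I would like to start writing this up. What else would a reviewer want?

Best answer: A reviewer should ask for functional data on both X and Y.

Your argument treats a cell carrying X as a cell that cannot carry Y. That is usually true, but if your parasites display both, picking out rosettes enriches both regardless of which one binds. X could then pass every check you describe and contribute nothing to rosetting. Meanwhile, a real adhesin can be transcribed at a few percent in an R− population.

Start by annotating both head structures. DBLα1.5, 1.6 or 1.8 paired with CIDRβ, γ or δ is encouraging, while DBLα2-CIDRα1.1 hints at EPCR binding. Exclude neither on this basis, since some DBLα1.2-CIDRα1.5b and DBLα2-CIDRα1.8 variants also rosette.

Next, produce NTS-DBLα from X and Y together, with each adjacent CIDR as a separate comparator and immunogen. Hold off on the remaining domains. Put each protein on uninfected red cells, initially at 100 µg/ml for an hour on ice, and assess binding by flow cytometry. Run known rosetting and non-rosetting NTS-DBLα alongside.

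Then raise IgG and compare the NTS-DBLα antibodies for their ability to break up rosettes, at 0.1–100 µg/ml for an hour at 37°C. Use an irrelevant variant's IgG as the negative control.

Finally, stain R+ and R− with everything. The minimum doubly reactive fraction is p + q − 1, where p and q are the fractions stained. If anti-Y were to label 85%, at least 76% would react with both. That could be cross-reactivity, so use the CIDR antibodies, cross-adsorption and two-color staining before claiming co-display. The evidence for it is limited and could reflect adaptation to culture.

Report the variant for which staining, binding and disruption coincide. Failing both functional assays suggests a passenger, whereas failing disruption alone settles nothing. If neither variant binds, examine folding and additional domains. If rosettes withstand 5 µg/ml trypsin for five minutes, consider another adhesin family.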